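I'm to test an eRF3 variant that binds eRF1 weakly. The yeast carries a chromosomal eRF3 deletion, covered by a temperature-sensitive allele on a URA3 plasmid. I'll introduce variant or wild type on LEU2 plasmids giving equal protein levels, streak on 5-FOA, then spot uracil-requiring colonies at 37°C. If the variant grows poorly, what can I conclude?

Underexpression is the obvious objection, but the protein levels match.

What gives me pause is the conditional allele, since a disabled protein that lingers can act unlike a missing one. In fly wings, abruptly pulling a scaffold from cell junctions releases a partner that genetic loss largely leaves in place, possibly by destabilising existing complexes. Here, heat-inactivated eRF3 might hold on to eRF1, making a weak binder look worse than it is. With self-assembling proteins, leftovers can also hide defects. Labs' results vary, so one checks with the resident protein removed.

But both effects need that protein in the cell. Growth on 5-FOA selects cells that have lost the URA3 plasmid, and the chromosome supplies no eRF3. My colonies will contain only the version I introduced.

I'll read the spots as usual. Poor growth would mean that the variant itself supports growth less well than wild type at 37°C.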